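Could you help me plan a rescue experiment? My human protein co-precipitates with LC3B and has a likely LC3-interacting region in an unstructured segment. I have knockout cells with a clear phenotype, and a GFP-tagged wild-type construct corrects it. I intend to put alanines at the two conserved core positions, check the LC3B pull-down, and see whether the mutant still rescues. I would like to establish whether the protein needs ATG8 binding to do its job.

Make two mutants now, and widen the binding test. Your alanine mutant could lose LC3B yet rescue through other paralogs, leading you to dismiss a real dependence.

For the second mutant, delete from one residue before the core aromatic through eight residues after it. Refine those ends using conservation and a model of the bound peptide, preserving localization signals. This window rests on a single protein, so your own binding data must justify it.

Replace your GFP tag with FLAG. Co-express each version with free GFP and with GFP fusions of LC3A, LC3B, LC3C, GABARAP, GABARAPL1 and GABARAPL2. Capture GFP and blot for FLAG, GFP and p62, which shows that the baits work. Normalize recovered FLAG to input and captured bait.

A usable mutant consistently loses most binding to every paralog that wild type recognizes, while keeping normal levels, location and turnover. Favor the substitutions if they qualify.

Then attempt rescue with both mutants and see whether function follows binding. Because a deletion can break other things, cross-check by depleting several paralogs individually.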